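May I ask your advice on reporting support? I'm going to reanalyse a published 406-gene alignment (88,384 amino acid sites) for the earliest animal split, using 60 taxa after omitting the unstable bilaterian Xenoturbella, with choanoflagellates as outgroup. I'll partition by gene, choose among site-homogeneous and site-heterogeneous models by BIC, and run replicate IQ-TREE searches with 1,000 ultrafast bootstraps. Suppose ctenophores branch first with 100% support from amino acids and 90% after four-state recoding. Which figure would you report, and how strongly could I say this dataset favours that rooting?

Consider one residue inherited from the ancestral animal. It has a relatively short interval in which to record the first split, followed by hundreds of millions of years in which that record can be overwritten. If its protein tolerates only a few amino acids there, ctenophores and choanoflagellates may arrive at the same one independently, drawing their long branches together. Site-heterogeneous models address this, although genes averaging about 218 sites give BIC limited evidence for choosing rich mixtures. Some bias may remain, and bootstrapping cannot reveal it, so support is conditional on the models selected.

At recoding, the same residue loses every change within its amino acid group. This removes some saturation and compositional noise, but also real history. A fall from 100% to 90% could come from either loss, so it neither exposes an artefact nor makes the recoded figure the truer one. The preferred root is unchanged, although 90% falls below the usual 95% threshold for strong ultrafast bootstrap support.

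Omitting Xenoturbella could in principle alter the ancestral state inferred for that residue. However, it is one tip nested within Bilateria, several nodes from the root, with other bilaterians still informing that ancestor. Its removal leaves the sampling of ctenophores, sponges and the outgroup untouched, and is very unlikely to reverse their order.

Both figures should be reported together, with the models chosen and the recoding scheme. Suitable wording would be: "With gene partitions, BIC-selected models and a choanoflagellate outgroup, this dataset favours ctenophores as sister to all other animals, with maximal ultrafast bootstrap support from amino acids (100%) and weaker support after four-state recoding (90%)." That is a consistent preference in this dataset under these analyses, but it does not decisively reject a sponge-first root or settle the true history.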